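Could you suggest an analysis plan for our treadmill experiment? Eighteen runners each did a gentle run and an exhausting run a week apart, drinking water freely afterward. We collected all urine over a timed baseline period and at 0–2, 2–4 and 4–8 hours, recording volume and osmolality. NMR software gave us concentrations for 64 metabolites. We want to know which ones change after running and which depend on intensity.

The free access to water is what catches my eye. Your runners probably drank more after the exhausting run. Dividing a flat signal by osmolality creates a fold change equal to baseline osmolality over later osmolality, so a drop from 750 to 150 mOsm/kg would invent a fivefold increase. Put most of your effort into screening before you divide.

First, examine assignments and fits in your most dilute spectra, where the software may have quantified noise. Count values beneath the quantification limit in all eight combinations of run and interval. Discard broadly unreliable metabolites, or use them only in comparisons where they are measurable. Heavy drinking can cost you a sizable share of the panel.

Second, where just a few values are low, keep them with a flag. Model true nondetects as censored, meaning known only to lie below a limit. Never substitute a constant and divide it.

Third, make a log-log plot of each raw concentration against osmolality. A slope close to one favors division, but a tight horizontal band does not. Look within each run and interval as well, because a true rise during dilution can flatten the overall trend. This check rests on arithmetic and has no benchmarked cutoff, so judge it against your confidence intervals and replicate precision.

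Fourth, take dilution-independent compounds out of the normalized table, noting your reasons. Study any important ones undivided.

Fifth, divide the rest, in µmol/L, by osmolality in mOsm/kg. This gives approximately µmol/mOsm, which you should log-transform before modeling time and intensity.

Sixth, reinspect anything that follows the reciprocal of osmolality. Agreement with creatinine or probabilistic quotient normalization is no reassurance, since both have the same weakness.

Finally, use your complete collections to calculate excretion in µmol as concentration times volume in liters, and compare matching intervals between runs. Report both analyses, because a significant normalized difference may not hold for the amount excreted.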